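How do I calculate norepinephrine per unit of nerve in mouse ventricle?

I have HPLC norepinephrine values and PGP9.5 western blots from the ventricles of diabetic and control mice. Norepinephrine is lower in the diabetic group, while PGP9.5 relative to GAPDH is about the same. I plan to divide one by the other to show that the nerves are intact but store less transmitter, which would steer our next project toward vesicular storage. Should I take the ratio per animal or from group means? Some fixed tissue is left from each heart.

Work per animal, but replace your denominator first. PGP9.5 (UCHL1) is also a cardiomyocyte protein, and even in normal mice only around a quarter of the ventricular band, at most, can come from nerves. Substantial fiber loss could disappear into blot noise. Your ratio would then fall, and you would pursue a storage defect when axons were simply missing.

Section the fixed tissue from the region used for HPLC, matching depth and orientation. Label PGP9.5, troponin T and tyrosine hydroxylase, the last of which identifies the sympathetic fibers relevant to norepinephrine. Threshold against myocyte staining in both groups and retain only fibers outside myocytes. Calculate sympathetic fiber area over myocardial area for each heart, check it against the PGP9.5 fiber result, and note myocyte size.

Now divide each animal's norepinephrine per milligram by its fiber density, with both expressed relative to control means. A ratio near one fits fiber loss, while a clearly lower ratio supports less transmitter per fiber.

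The neuronal share is only loosely established. Measuring it in diabetic hearts would take denervated or cell-specific knockout tissue.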